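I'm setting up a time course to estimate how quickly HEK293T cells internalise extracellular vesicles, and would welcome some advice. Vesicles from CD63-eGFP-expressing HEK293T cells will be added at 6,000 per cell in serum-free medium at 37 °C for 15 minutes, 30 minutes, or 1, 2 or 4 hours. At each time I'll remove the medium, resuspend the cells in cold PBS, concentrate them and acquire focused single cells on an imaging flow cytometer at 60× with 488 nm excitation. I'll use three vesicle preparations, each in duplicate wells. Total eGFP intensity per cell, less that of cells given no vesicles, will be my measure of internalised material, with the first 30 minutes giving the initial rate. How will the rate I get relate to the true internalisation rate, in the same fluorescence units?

The main difficulty is that total eGFP counts vesicles stuck to the cell as well as those inside it. Cold PBS stops uptake and dilutes free vesicles, but leaves much of the bound material attached.

The size of that error depends on how quickly entry follows binding. As a rough estimate, a 100 nm vesicle diffuses about 0.1 mm in 30 minutes, so under 2 to 3 mm of medium only a few hundred of your 6,000 vesicles per cell can reach the surface. The bulk supply won't run out, and new vesicles will keep binding throughout your initial window. If they bind steadily and wait an average of 15, 30 or 60 minutes to enter, only about 57%, 37% or 21% of the cell-associated signal will be internal at 30 minutes. For the surface pool to be negligible, entry would have to take just a few minutes for nearly all bound vesicles, which is unlikely. Subtracting untreated cells removes only autofluorescence.

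Loss of eGFP fluorescence in acidic compartments works in the opposite direction. However, vesicles must first enter, traffic and acidify, which takes tens of minutes or longer. This could flatten your 2 and 4 hour readings, but is unlikely to cancel the early surface contribution.

Your initial rate will therefore most likely overestimate internalisation, plausibly by roughly two- to fivefold, because it mostly measures how fast vesicles become attached. Use your images to measure eGFP within an eroded brightfield mask, and trypsinise and wash before acquisition to reduce surface material. Include cells exposed at 4 °C to check how much surface signal survives both steps, bearing in mind that the mask also excludes some newly internalised vesicles near the membrane. Then fit the interior signal over time, allowing for an initial lag.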